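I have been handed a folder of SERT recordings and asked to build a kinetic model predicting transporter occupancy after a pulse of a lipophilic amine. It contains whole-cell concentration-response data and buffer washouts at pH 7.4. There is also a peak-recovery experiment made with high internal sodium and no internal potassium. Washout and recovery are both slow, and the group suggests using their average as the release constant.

My prediction will hinge on that constant, and neither measurement supplies it. Peak recovery without potassium describes exchange mode, where dissociation can be far slower than during forward cycling. The washout may just track amine draining from the cell and rebinding. Their agreement proves nothing, and inhibition from inside could have lowered the amplitudes too.

I need new recordings, all at bath pH 5.5 to suppress entry of the uncharged base. I will refit Km and Imax from those. Even then, I cannot put a buffer tail into the model. I will request five to ten times Km followed immediately by 100 µM cocaine, still acidic, with exchange under 100 ms and matched serotonin runs.

If single-exponential fits put both near 3 s⁻¹, the apparent retention disappears, and I can only bound release from below. I would simulate across faster values. If the amine remains slower, I will try both slow release and a slow conformational transition.

Other groups' results are mixed, so whoever records this should also check a tenfold higher concentration for leftover permeation.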